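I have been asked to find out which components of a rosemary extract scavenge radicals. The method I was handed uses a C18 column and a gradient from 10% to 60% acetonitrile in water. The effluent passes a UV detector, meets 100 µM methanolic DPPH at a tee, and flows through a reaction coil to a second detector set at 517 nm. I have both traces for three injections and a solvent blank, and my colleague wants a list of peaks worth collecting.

My first thought is whether 100 µM is enough with so much water in the gradient. When DPPH is mixed with a sample and then injected, a water-rich separation reduces some of the radical and can remove its peak altogether. In that design I would inject DPPH alone at rising concentrations and work where the ratio of radical to reduced form levels off, probably around 2.5 mM.

Here, though, the reagent enters at a tee after the separation. Only the extract travels through the column, so no radical can be lost there. I will keep the 100 µM reagent and read the traces as usual.

First I will shift the 517 nm trace by the transit time between the detectors. Then I will subtract the blank to allow for gradient drift, integrate the negative peaks, and match each to its UV peak. Anything that gives a clear dip in all three injections goes on the list. Dip size reflects both amount and reactivity, so I will not report it as potency.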